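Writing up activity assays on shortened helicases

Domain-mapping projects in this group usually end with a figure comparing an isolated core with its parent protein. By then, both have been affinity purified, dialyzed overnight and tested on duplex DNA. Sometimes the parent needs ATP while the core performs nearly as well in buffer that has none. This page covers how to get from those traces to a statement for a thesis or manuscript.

Calling the core "ATP-independent" could deny a requirement it still has, and calling it contaminated could condemn good protein. It may be using nucleotide retained since lysis.

1. Obtain buffer-blanked A260/A280 ratios for core and parent separately, because identical handling does not ensure identical retention. Protein alone reads around 0.6, while readings around 1 suggest nucleotide or nucleic acid.

2. Extend dialysis with fresh buffer until the core reads steadily near 0.6, since bound nucleotide can outlast one night. Test for nucleic acid if it will not drop, and exclude degradation by SDS-PAGE.

3. Above all, repeat the plus- and minus-ATP assays with equal amounts of core from before and after treatment. Rescue of lost activity by ATP distinguishes depletion from damage.

4. Assay an identically purified Walker A lysine-to-alanine core, and view products on a gel, to check for foreign enzymes. Activity surviving mutation or depletion justifies examining nucleases and passive melting.

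5. Write "without added ATP" until finished, and "consistent with co-purified nucleotide" if dependence returns. Absorbance cannot identify the ligand, and how widely such retention occurs is unknown.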